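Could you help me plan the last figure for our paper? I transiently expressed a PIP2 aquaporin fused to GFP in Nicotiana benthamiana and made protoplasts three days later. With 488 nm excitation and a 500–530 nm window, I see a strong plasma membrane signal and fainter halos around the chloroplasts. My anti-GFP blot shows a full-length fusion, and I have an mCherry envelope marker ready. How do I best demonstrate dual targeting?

Hold the marker until you know those halos are GFP. Chloroplast autofluorescence can draw green halos at your settings, even though chlorophyll peaks far away. Neither overlap nor your blot identifies the source of that light.

Begin with untransformed protoplasts at the same power, gain and display range. This artifact has only been described qualitatively, so you need to see its strength on your microscope.

Put most of your effort into green-channel lifetime imaging. Draw regions on the halo, plasma membrane and chloroplast interior. Your membrane supplies the GFP value, probably 2–3 ns, and the interior should be shorter. Spectral unmixing against GFP and untransformed chloroplasts is your fallback.

Then scan wavelengths for cleaner contrast, starting with 482 nm excitation and 525–542 nm detection. If the halos vanish while the membrane stays bright, or their lifetime fails to match GFP, treat them as background. If they pass, bring in your marker to distinguish envelope from adjacent cytosol and membranes. For now, write "plasma membrane, with possible chloroplast autofluorescence."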